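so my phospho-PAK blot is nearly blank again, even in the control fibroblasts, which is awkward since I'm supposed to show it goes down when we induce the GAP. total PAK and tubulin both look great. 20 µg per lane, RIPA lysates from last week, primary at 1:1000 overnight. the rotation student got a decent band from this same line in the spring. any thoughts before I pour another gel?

I'd make fresh lysate before pouring another gel. With good total PAK, my best bet is that the phosphate was lost during lysis or storage. In order, I'd check these:

- Plain RIPA won't adequately stop phosphatases. Add fresh 10 to 20 mM NaF, 10 to 20 mM beta-glycerophosphate and 1 mM orthovanadate, or lyse directly on the dish in hot SDS sample buffer. Don't trypsinize first.
- Basal phospho-PAK can be very low in confluent or starved fibroblasts. Harvest at 50 to 70% confluence, and check whether the rotation student stimulated theirs.
- The antibody may be tired, or milk may be interfering. Use a fresh dilution in 5% BSA in TBST, load 30 to 40 µg and use a sensitive substrate.

One gel should separate these. Run last week's lysate, fresh hot SDS lysate, and fresh lysate from cells starved overnight and given PDGF at 25 ng/mL for 5 to 10 minutes. If both fresh lanes work, it was the lysate. If only PDGF works, your baseline is too low. If none does, try a new antibody vial.

With a low baseline, compare induced and uninduced cells after PDGF or 20 to 30 minutes of spreading on fibronectin, so the GAP has something to suppress. A Rac or Cdc42 pull-down is the fallback, and tests the GAP more directly.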